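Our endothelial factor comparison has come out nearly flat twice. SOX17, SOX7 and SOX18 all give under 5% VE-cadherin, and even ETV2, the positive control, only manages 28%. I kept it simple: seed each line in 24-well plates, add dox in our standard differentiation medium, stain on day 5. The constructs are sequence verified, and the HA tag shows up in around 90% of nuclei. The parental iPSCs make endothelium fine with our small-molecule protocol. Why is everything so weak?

My best bets are your base medium and leaving the cells unpassaged. Weak ETV2 despite good nuclear HA points to shared conditions, so test both before ranking anything.

- SOX17 can barely convert undisturbed cells yet work well after sparse replating, though this varies by line. Induce at about 10% confluence. On day 2, dissociate with Accutase and replate at about 18,000 cells per cm² on laminin-511 with 5 µM Y-27632, continuing dox.
- ETV2 can convert far better in plain DMEM/F12 than in richer bases like LaSR basal, even near confluence. Check yours for insulin, which lowers its conversion. The SOX factors may have different preferences.

To separate these, test ETV2 and SOX17 with and without replating in your medium, DMEM/F12 and mTeSR, keeping added growth factors constant. Give every condition a no-dox partner. Score VE-cadherin, CD34 and CD31 separately, and count converted cells. Then put SOX7 and SOX18 through the same conditions.

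Stain some small-molecule endothelium alongside, harvested identically, since trypsin can strip VE-cadherin and flatten every result.

Next, add 25 ng/mL FGF2 from day 2, since SOX17 alone gives little CD31. You can also try your working protocol's endothelial base with 50 ng/mL VEGF-A, adding 10 µM SB431542 if needed. Neither ETV2 nor SOX17 requires mesoderm priming, but about 6 µM CHIR99021 for two days before dox is a fallback. Judge it by the gain over no-dox wells, because priming plus VEGF makes endothelium by itself.

If ETV2 stays low, titrate dox and check which isoform you cloned, as HA positivity doesn't establish dose or potency. If ETV2 recovers but the SOX factors don't, they may be insufficient alone in your line, so try them with low-level ETV2.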